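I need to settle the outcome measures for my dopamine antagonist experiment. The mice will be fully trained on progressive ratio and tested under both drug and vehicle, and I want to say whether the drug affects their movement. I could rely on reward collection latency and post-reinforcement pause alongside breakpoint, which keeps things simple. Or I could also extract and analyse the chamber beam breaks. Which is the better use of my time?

The simple option leaves me stuck if everything comes out flat. Well-trained male mice on the touchscreen task lose roughly 30% of their beam-break rate when tested 20 minutes after sulpiride at 100 mg/kg, yet breakpoint and both latencies show no clear change. I would call those mice unaffected and be wrong. Other regimens can lower activity and breakpoint together, so I have to find out what mine does.

That means recording during the task, with one beam 6 cm from the screen and one 3 cm from the magazine, and turning the counts into rates. For each mouse I'll take the percentage change from vehicle in front rate, rear rate, breakpoint and each latency. Then I'll line up the means with confidence intervals, remembering that slowing pushes rates down and latencies up.

If activity alone drops, I'll report that, with no detected task change at my dose and delay. I'll reserve "spared" for task intervals that exclude a meaningful change. I'm taking the second option and analysing the beams.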